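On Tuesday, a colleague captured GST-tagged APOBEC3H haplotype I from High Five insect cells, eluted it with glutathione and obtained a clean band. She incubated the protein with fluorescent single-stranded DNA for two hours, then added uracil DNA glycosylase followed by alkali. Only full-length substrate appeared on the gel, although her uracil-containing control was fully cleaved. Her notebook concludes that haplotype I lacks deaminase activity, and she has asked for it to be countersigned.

The conclusion should wait, because elution alone can leave this fusion without detectable activity. Her control validates only the detection steps. She should capture a new batch, wash it and assay the beads immediately, without eluting or storing them. Combine 18 µL of 50% slurry with 2 µL of 1 µM substrate, keep it suspended for two hours at 37°C, and process the supernatant as before, including E56A and no-glycosylase controls. The loss is poorly characterised, so she should also run a matched amount of eluate. Product from beads alone would implicate elution.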